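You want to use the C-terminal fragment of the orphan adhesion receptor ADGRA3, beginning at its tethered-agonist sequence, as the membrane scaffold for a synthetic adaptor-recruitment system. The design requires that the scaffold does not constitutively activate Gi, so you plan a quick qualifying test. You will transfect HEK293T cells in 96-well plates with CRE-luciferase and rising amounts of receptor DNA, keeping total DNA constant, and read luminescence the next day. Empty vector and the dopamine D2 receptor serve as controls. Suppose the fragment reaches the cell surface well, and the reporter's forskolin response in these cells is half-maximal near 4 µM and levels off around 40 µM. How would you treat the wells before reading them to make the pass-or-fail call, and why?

Gi lowers cAMP production, and resting HEK293T cells give little CRE signal to lower. Untreated wells could therefore pass an active scaffold, so cyclase needs stimulating. Good surface delivery removes poor trafficking as an explanation for a negative result, and the fragment needs no added agonist because it carries its own.

The forskolin dose sets the sensitivity. On a simple saturating curve, halving the effective drive at 4 µM lowers the response by about a third, whereas at 40 µM it lowers it by less than a tenth, which is within ordinary well scatter. Although cAMP changes within minutes, luciferase takes hours to accumulate, so a brief treatment would also miss the effect.

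The fragment will have been signalling overnight, and an orphan receptor need not couple only to Gi. Gs and forskolin reinforce each other at cyclase, so even a modest Gs contribution could cancel a one-third decrease. Conversely, heavy receptor expression could depress the reporter by a similar amount without involving Gi, despite constant total DNA. Pertussis toxin addresses both problems because it removes receptor coupling to Gi while leaving Gs and expression burden in place. A phosphodiesterase inhibitor is unnecessary with this working forskolin response and would push the reporter towards saturation.

I would give the wells 4 µM forskolin, at matched DMSO, for about five hours before reading, adding quinpirole to the D2 controls. My one added check would be a matched set pretreated overnight with about 100 ng/mL pertussis toxin, with each set normalized to its own empty-vector wells. The fragment fails if the toxin reveals suppression that grows with receptor DNA, even when the curve without toxin is flat or rising. It passes if there is no such effect through the intended expression range while D2 shows clear, toxin-sensitive inhibition. I am fairly confident this will catch Gi activity large enough to matter for the design, though very weak coupling could escape it.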